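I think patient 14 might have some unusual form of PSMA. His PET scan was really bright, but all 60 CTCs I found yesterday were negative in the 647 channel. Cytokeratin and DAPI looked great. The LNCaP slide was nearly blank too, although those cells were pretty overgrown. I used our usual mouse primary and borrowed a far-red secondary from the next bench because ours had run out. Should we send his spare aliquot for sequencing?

No, keep the aliquot for now, because the borrowed secondary is the likeliest problem. LNCaP cells should be strongly PSMA-positive even when overgrown, so yesterday's run can't tell you about his PSMA.

1. Read the secondary's label. It must recognize mouse IgG, match your primary's subclass if it is subclass-specific, and carry a dye suited to your 647 filters.
2. Stain fresh LNCaP with your primary and either the borrowed secondary or a new anti-mouse 647, at about 1:500 for an hour, including no-primary controls. If only the new one works, you have your answer.
3. If both fail, check the channel with a known bright far-red slide, then try a fresh aliquot of primary.

Keep yesterday's patient slide dark at 4°C, as you may be able to restain it. If your cytokeratin antibody is also mouse, though, a new anti-mouse secondary could bind it and mimic PSMA. In that case, use a directly conjugated PSMA antibody, validated on LNCaP first.

Should his cells remain negative with working controls, try an antibody to another epitope before sequencing. PSMA-negative CTCs can occur alongside a bright PET scan, and heterogeneous expression is much likelier than an unusual variant.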